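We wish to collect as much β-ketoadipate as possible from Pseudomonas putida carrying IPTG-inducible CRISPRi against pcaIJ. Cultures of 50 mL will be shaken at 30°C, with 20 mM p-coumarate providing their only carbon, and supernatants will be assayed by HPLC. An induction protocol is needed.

The best producers in this design are the worst growers. When a desired trait limits reproduction, multiplication tends to make it rarer. T cell cultures likewise lose integrated HIV reporters over time, probably because cells expressing them are outgrown.

Here, repression during lag may hand the flask to weakly repressed cells, which turn the intermediate into biomass. The strain would then seem a poorer producer than it is.

Although that mechanism is unconfirmed, induction in early exponential phase gives more product than induction at inoculation, and nearly halves the minimum growth rate. Inoculate washed, uninduced exponential cells at an OD600 of 0.1. Once ln(OD) begins increasing linearly, add IPTG to 0.25 mM. Confirm that the culture can still grow more than eightfold, to dilute the enzyme already made, and continue to at least 24 hours in total.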